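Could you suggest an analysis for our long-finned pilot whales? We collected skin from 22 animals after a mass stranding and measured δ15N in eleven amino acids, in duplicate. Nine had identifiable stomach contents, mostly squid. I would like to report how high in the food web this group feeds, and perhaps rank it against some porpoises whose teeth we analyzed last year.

Start by benchmarking against those nine whales, whose expected trophic position is one plus their prey's diet-weighted mean. Test TP = 1 + (Pro − Phe − 3.1)/4.5, using proline and phenylalanine δ15N, since the customary glutamic acid equation tends to underestimate whales. The proline version is plausible for Norwegian killer whale skin but inconsistent elsewhere, so abandon it if it misses badly.

Skip the porpoise ranking, because species can come out in the wrong order. Stay within one population and tissue. For subtle dietary differences, cluster multi-amino-acid profiles instead of trusting threonine.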